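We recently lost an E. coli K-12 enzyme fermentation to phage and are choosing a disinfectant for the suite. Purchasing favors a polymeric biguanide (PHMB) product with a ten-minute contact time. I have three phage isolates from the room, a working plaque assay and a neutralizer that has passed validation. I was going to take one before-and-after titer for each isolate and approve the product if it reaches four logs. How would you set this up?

Above all, compare titers across several exposure times and dilutions before calculating any reduction. PHMB can pull infectious phages into aggregates that each make one plaque. In principle, groups of ten would fake a log of kill while leaving live phage in your suite. Neutralizer validation is blind to this because the phage in that control never encounters working disinfectant.

1. Challenge each isolate, at 10⁷ PFU/mL or more, with several concentrations including the label dose. Related phages can differ by several logs. Add realistic soil, such as spent medium, and run three independent trials with water controls.
2. Withdraw samples before addition and after 2, 10, 20 and 30 minutes. Dilute them 50-fold into neutralizer at once, with uniform mixing and holding.
3. Plate an unbroken tenfold series beyond the first dilution you expect to be empty, since aggregates may come apart on dilution.
4. Work out each dilution's own titer as plaques × 50 ÷ (mL plated × dilution).
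5. Test adjacent dilutions plated at equal volumes. Of their N combined plaques, the more dilute should hold roughly N/11, with a standard deviation of 0.29√N.
6. Inspect each time course for increases larger than the water control's scatter.

If steps 5 and 6 show nothing unusual, state log₁₀(control titer ÷ treated titer) as a PFU reduction, because stable aggregates could go undetected. If either keeps failing, state that inactivation is not quantifiable and aggregation is suspected. Don't average conflicting plates or choose a favorite. Give the highest well-supported titer at ten minutes or later as minimum survival. If that exceeds one ten-thousandth of the control, the product misses your target regardless.

Before approving it, seek electron microscopy of exposed and unexposed phage. Empty heads and broken or detached tails demonstrate destruction, whereas whole particles in clusters point to aggregation. An unchanged protein gel tells you neither. Evidence for this effect covers few phages, its size is unmeasured, and no dispersal treatment has been validated, so rely on these checks with your own isolates.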